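A stray cell can lie on a cultured epithelial sheet without disturbing its seal. If it takes up a reporter delivered from above, a flattened image scores a successful delivery to the sheet. Side views expose the mistake, which threatens any measurement that merges a structure with whatever rests on it.

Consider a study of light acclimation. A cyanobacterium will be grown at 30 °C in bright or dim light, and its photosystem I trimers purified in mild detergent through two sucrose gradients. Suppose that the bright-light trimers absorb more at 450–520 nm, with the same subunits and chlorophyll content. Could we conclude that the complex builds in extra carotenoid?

A spectrum flattens its subject too, adding together everything in the beam, so mere company can pass for incorporation. The complex corresponds to the sheet, and loosely attached carotenoid to the stray cells. If bright-light samples carry more of it, we would announce a remodelling that never occurred.

Two gradients can leave unequal amounts of loose carotenoid, enough to imitate a mutation's effect at 350–520 nm. The evidence is limited, but growth conditions merit the same check. With no side view available, pass both samples through another gentle 10–30% sucrose gradient and compare the difference spectra before and after. A feature that disappears while the red chlorophyll region holds steady indicates loose pigment. Credit the complex only with what persists, confirmed by pigment analysis, and report both stages, since weak binding could itself matter in acclimation.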